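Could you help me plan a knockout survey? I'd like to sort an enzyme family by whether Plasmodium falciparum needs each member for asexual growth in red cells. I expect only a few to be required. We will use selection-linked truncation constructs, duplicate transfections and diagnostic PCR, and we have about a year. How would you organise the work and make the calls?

Save much of that year for follow-up. These constructs can fail repeatedly on dispensable genes, which could account for most of your unsuccessful targets.

1. Run the survey with known dispensable controls.
2. Accept growing lines as showing dispensability if truncation precedes the functional region and the wild-type locus is gone.
3. Mark targets without integrants as undetermined.
4. Unless a verified knockout already exists, excise their functional regions with DiCre, verify the loss, and track four cycles against uninduced cultures.
5. Declare essentiality only where that loss stops proliferation.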